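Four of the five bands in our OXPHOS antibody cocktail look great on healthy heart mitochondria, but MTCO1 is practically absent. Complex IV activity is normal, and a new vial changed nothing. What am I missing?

My bet is that you're heating the samples. MTCO1 is an extremely hydrophobic protein with twelve transmembrane helices, and it aggregates when boiled in SDS, so it stays in the well while the other four subunits run normally. That fits with normal activity and the new vial making no difference.

Take a fresh aliquot of mitochondria, since aggregation won't reliably reverse, and add sample buffer to a final 2% SDS and 50 mM DTT. Split it three ways: room temperature for 30 minutes, 37°C for 30 minutes, and your usual treatment. Load 5 to 10 µg of each, alongside the supplier's heart mitochondria control if you have it, also unboiled. Look at around 35 to 40 kDa, between UQCRC2 and SDHB, because MTCO1 runs well below its predicted 57 kDa.

If you already avoid heat, transfer is the next suspect, as hydrophobic proteins can leave the gel poorly once methanol strips off their SDS. Try wet transfer to PVDF with 10% methanol and 0.02% SDS, at 100 V for 60 to 90 minutes in the cold. Use a 0.2 µm membrane to retain the small NDUFB8 subunit. CAPS buffer at pH 11 is a good alternative.

The other possibility is loss during extraction, if you lyse and spin before loading. Dissolving the mitochondrial pellet directly in SDS buffer avoids that, and running the material you normally discard will show whether it went there.

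Should the band still be weak, probe a separate blot with a standalone MTCO1 antibody, or use MTCO2 or COX4 as your complex IV marker.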